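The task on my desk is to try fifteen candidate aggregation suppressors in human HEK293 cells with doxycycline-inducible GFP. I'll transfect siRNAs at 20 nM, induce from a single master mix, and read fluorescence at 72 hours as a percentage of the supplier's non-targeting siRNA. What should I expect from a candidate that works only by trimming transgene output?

Uneven inducer is what most people would ask about, but one master mix covers that. I'm less comfortable that my 100% mark is set by a reagent whose inactivity I'm taking on trust. When a dummy treatment does a little of what the real one does, only the excess shows. I remember this from fly neurons, where the disabled version of a synaptic blocker can itself nudge branching, possibly because some activity survives, and make the working version's effect look smaller.

If the supplier's siRNA dims GFP, my candidate could read near 100% despite a real loss. I'd then credit it with acting on aggregation directly.

So I can predict a clear drop only against a neutral control. Limited evidence in fly cells says that non-targeting dsRNA can lower a reporter, perhaps through one stray match. For this siRNA that remains a suspicion, which I need to settle before writing "no effect". Each plate will get untreated wells and an unrelated control siRNA at 20 nM, all induced together, and I'll compare per-cell intensities across independent transfections. If both controls are equally low, I'll suspect the treatment generally and keep a dose-matched baseline. If just one is low, I'll replace it.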